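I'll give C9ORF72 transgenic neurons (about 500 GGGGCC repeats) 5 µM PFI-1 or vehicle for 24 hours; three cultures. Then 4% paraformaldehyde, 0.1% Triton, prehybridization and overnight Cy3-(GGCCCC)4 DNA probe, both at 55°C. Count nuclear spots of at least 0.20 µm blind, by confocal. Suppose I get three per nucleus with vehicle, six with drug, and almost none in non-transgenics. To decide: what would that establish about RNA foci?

The probe is complementary to sense GGGGCC RNA, and the nearly blank non-transgenic nuclei argue against general nuclear sticking. They do not exclude binding to transgene DNA, which those cells lack. However, there is no denaturation step, and 55°C should leave this extremely GC-rich duplex largely closed. Transcription might expose some single-stranded DNA, but an integration site would contribute only about one or two spots in a non-dividing neuron. Explaining six would require several separate sites becoming accessible, which is unlikely. RNase treatment would provide direct confirmation.

The 0.20 µm threshold lies near the confocal resolution limit, so existing foci that brighten could become countable. This could contribute to the increase, but it would still reflect more repeat RNA at those sites. It limits the mechanistic interpretation without making the signal spurious.

If consistent across the three cultures, the result would support the conclusion that 5 µM PFI-1 for 24 hours roughly doubles detectable sense repeat RNA foci per nucleus. Increased transcription following BET inhibition is a plausible cause, but the counts alone would not distinguish it from altered RNA stability or clustering, or establish anything about antisense foci or toxicity.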